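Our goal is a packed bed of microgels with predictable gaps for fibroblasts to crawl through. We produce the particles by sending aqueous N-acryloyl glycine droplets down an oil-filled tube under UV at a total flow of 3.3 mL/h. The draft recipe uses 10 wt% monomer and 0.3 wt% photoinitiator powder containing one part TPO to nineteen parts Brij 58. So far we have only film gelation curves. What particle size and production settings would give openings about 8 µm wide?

The gaps in a bed arise from its particle sizes, and each particle inherits its size from a droplet breaking off a nozzle. Work backward along that chain.

First, three touching, equal, rigid spheres leave an opening about 0.155 times their diameter. An 8 µm opening thus calls for swollen particles near 52 µm. This estimate fails for a broad distribution, because small particles plug the gaps.

Second, equal particles require steady dripping. Dripping gives way to jetting as the outer capillary number, μU/γ, or inner Weber number, ρU²d/γ, grows. Here μ is viscosity, U velocity, ρ density, d nozzle diameter and γ interfacial tension.

Third, your powder is 95% surfactant, so it lowers γ and increases both numbers. A third of your proposed loading can already produce small, widely scattered particles, however good the films look. Reducing it is the most important change.

Fourth, using little initiator requires fast gelation by other means. Raise the monomer to 25 wt%, near pH 3 and without calcium. Then lower the powder tenfold at a time by photorheology, keeping the lowest loading that gels reliably. A sensible default is 0.001 wt%, made by dispersing 10 mg in 10 g of water and including 10 mg of this per gram of aqueous phase.

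Fifth, exposure equals illuminated volume divided by total flow. Allow at least ten film gel times, beginning near 20 minutes, which means 1.1 mL of FEP tubing at your flow.

Sixth, adjust the flows within the dripping range and measure about 100 particles in oil, seeking a coefficient of variation under 10%. Verify conversion by FTIR, lengthening exposure before adding powder. Evidence for these settings is narrow, and a weak lamp may require more initiator.

Last, wash the particles, measure them in culture medium and adjust their size toward 52 µm. Image the actual openings, since soft particles deform and pack imperfectly.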